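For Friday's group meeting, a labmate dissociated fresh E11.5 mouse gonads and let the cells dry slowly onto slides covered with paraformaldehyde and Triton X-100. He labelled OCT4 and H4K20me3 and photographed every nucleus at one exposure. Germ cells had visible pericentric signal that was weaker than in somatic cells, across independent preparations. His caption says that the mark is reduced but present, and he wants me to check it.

His caption is sound. Weak germ cell staining at this age is suspect when it comes from routinely fixed tissue sections, which can show false loss despite normal somatic signal. Such sections need 30 minutes of post-fixation at 37 °C and confirmation in spreads. His slides, though, are already drying-down nuclear spreads, the more consistent preparation for histone marks, so that sectioning problem does not apply. He should quantify background-subtracted intensity over whole nuclei and DAPI-dense regions in the ordinary way and present the reduction as planned.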